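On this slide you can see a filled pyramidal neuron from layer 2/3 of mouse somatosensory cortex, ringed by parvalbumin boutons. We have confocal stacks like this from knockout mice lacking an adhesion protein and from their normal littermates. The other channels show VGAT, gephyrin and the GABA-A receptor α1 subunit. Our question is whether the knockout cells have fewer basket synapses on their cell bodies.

Hide the gephyrin channel before you count. Find the parvalbumin/VGAT boutons touching the soma, accept those with α1 between bouton and cell, and only then score gephyrin as a separate result. Why? Roughly a fifth to a third of real inhibitory synapses here show no gephyrin, especially small ones. If you demand it, you undercount, and a knockout that only depletes gephyrin appears to lose synapses. Labs have had mixed results on this, so check some of your own negative contacts by array tomography or electron microscopy.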